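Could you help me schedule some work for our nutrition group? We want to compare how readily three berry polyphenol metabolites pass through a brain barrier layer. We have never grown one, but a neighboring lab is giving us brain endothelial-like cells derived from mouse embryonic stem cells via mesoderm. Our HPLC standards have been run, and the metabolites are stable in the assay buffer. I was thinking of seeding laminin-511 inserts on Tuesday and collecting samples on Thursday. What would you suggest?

Move sampling to the following Tuesday or Wednesday. A two-day wait suits many human stem-cell barriers, but yours will need roughly seven, and meanwhile all three metabolites could slip between the cells. Also replace laminin-511 with collagen IV (80 µg/mL) plus fibronectin (20 µg/mL), which should about double the electrical resistance. Renew the medium and its 10 µM retinoic acid daily. Sample when resistance stops climbing, normally between days 5 and 10. This guidance has a narrow basis, so follow resistance yourself and confirm tightness with a similarly sized, non-transported marker.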